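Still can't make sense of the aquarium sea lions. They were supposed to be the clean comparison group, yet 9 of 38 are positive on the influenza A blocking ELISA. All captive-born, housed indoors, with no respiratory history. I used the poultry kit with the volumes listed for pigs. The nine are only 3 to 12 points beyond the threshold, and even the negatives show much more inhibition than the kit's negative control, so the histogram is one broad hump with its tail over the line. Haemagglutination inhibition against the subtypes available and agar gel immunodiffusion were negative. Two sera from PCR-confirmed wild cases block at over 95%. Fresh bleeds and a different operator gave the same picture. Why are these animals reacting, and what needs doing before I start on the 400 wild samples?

Your sea lions are most likely uninfected, and the borrowed cutoff doesn't fit their serum. One shifted hump suggests nonspecific inhibition across the group, especially as real cases block above 95%. The pig protocol may worsen this by using more concentrated serum. Lipaemia or haemolysis could contribute, so check whether inhibition tracks sample appearance. Past infection is a distant third.

First, titrate both confirmed positives, several reactors and several negatives in twofold steps from your current dilution. Background should fade quickly while true antibody persists. Choose the dilution with the best separation, checking it with positives diluted in pooled aquarium serum to mimic weak responders. Spin fatty samples hard and test beneath the lipid.

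Then rerun all 38, keeping the nine in, and set a provisional cutoff at their mean inhibition plus three standard deviations, with an inconclusive band around it. Two strong positives can't establish sensitivity, so request more from a marine mammal laboratory. If separation stays poor, try another nucleoprotein kit.

For the wild samples, put aliquoted sea lion negative and weak positive controls on every plate. Inspect that histogram too, since field sera may have different background. Confirm positives and inconclusives by neutralisation or haemagglutination inhibition, using receptor-destroying enzyme treatment and including the subtype from your wild cases.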